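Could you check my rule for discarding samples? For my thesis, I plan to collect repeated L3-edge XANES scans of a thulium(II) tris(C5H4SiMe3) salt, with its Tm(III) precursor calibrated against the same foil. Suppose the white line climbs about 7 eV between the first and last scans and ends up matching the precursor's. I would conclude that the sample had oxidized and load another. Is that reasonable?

Yes, treat that portion as oxidized and replace it. A white line near the trivalent position misleads when the added electron occupies 5d, as in the holmium or erbium analogues, where even intact material lies within about 1 eV of its precursor. Thulium takes the electron into 4f, which puts the Tm(II) peak 7–8 eV below that of Tm(III). The climb you describe would cover that whole gap, so peak position settles the matter. Discard the affected scans and run a fresh portion in an unfocused beam, under vacuum, at 8–100 K.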